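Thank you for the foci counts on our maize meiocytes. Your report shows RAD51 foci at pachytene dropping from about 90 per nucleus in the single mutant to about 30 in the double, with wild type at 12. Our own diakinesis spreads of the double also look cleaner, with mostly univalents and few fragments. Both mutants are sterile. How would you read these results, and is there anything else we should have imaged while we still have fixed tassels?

My best reading is that the second mutation reduces double-strand break formation. Fewer breaks would give fewer persistent RAD51 foci, less fragmentation and too few crossovers to hold homologues together. Univalents missegregate, so continued sterility fits.

The main alternative is that breaks form normally but are now repaired, probably from the sister chromatid. Reduced RAD51 loading is also possible, with unrepaired breaks hidden in univalents that look whole at diakinesis.

Pachytene counts cannot separate these, so the most useful addition is RAD51 at leptotene and zygotene, ideally with DMC1 and γH2AX. Low early counts for all three favour fewer breaks, normal early counts that then fall favour repair, and normal γH2AX with little RAD51 suggests a loading defect. Aim for 20 to 30 nuclei per stage from three plants per genotype, including wild type and the other single mutant if available.

I would also image ASY1 and ZYP1 to assess synapsis, and stage by anther length too, because asynaptic nuclei are easily misclassified. Count fragments and bridges at anaphase I and II with DAPI. If your mutants reach anaphase II, give it the most weight, since cohesion may hold broken pieces together until sisters separate. Heavy fragmentation there would mean that repair is still defective.

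Check the fixative first. Paraformaldehyde-fixed anthers suit these antibodies, whereas ethanol and acetic acid material is excellent for DAPI but unreliable for foci. If that is all you have left, do the anaphases now and try citrate antigen retrieval on wild type.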